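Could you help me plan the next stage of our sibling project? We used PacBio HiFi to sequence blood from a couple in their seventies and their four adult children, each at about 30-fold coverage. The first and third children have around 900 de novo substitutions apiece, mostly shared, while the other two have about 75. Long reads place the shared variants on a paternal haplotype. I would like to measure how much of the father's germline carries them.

First find out whether he has carried these variants since conception. A blood clone that deleted part of one chromosome would hide that haplotype from any sequencer. Every child inheriting it would show the same false mutations, so sharing and clean phasing do not establish germline mosaicism.

1. Map the shared calls. Mutations from a germ cell lineage should be scattered over many chromosomes, whereas hidden inherited variants will occupy one interval.
2. In any such interval, compare each parent's heterozygous-to-homozygous genotype ratio with unrelated genomes. See whether the father's long reads come almost entirely from one haplotype, with rare reads bearing the children's alleles. Include rejected sites. Coverage may be halved, or normal if the loss is copy-neutral.
3. Check whether the two children with ordinary counts inherited the haplotype his blood retains.
4. If needed, test his skin, which should be heterozygous at these sites.
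5. Exclude the interval and compare each child's count with that expected from parental ages at conception.

If all four then fit, there is no germline excess to quantify.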